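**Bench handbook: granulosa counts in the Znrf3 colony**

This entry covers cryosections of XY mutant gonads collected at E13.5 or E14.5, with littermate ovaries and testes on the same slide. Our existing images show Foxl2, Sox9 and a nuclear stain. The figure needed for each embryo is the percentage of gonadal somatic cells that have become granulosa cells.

The usual practice is to count Foxl2-positive, Sox9-negative cells after masking the rete and interstitium, but this overcounts granulosa cells. Feminised supporting-like cells (SLCs) share that staining pattern, expand in these mutants and apparently reach the poles.

1. Stain Pax8 alongside Foxl2, Sox9 and Nr5a1. Pax8 flags possible SLCs, while Nr5a1 delineates somatic tissue.
2. Set the Pax8 cutoff from the negative control, checking that mesonephric tubules are positive. Take most care here, because SLCs with abundant Foxl2 have the weakest Pax8.
3. Record both poles, the centre and the mesonephric border separately, because position cannot establish identity.
4. Log Foxl2 cells lacking Pax8 and Sox9 as candidates. List Foxl2/Pax8 cells separately so that they cannot inflate the total.
5. Report 100 × candidates / gonadal somatic cells beside the percentage for all Foxl2-positive, Sox9-negative cells. The difference conveys ambiguity, though not strict limits.
6. Mark results as provisional until single-cell RNA sequencing confirms them. This panel is unvalidated, and no known marker cleanly divides SLCs from granulosa cells.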